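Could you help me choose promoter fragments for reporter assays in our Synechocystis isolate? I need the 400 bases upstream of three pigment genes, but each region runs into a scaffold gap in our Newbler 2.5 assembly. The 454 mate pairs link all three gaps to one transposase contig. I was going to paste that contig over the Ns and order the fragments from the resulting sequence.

First align the transposase contig locally to each flank, and trim any disagreeing transposase-contig tip in favour of the unique flank. That contig pools several copies, and its tip may belong beside only one. Accept correctly oriented overlaps above roughly 95% identity within the aligned part, even when they stop short of its end. Merge after trimming, counting shared bases once. Pasting could put duplicated bases and another locus's DNA into your reporters. Confirm the junctions with remapped pairs, then extract your 400 bases.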